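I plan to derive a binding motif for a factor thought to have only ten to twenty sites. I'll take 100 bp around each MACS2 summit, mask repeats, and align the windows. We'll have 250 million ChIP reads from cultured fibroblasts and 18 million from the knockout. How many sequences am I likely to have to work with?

Your count depends on software evening out two very unequal datasets, and a computed correction may behave differently from really having less data.

When MACS2 scales down so deep a ChIP for a sparsely binding factor, it can find about half the peaks that control-sized subsets give. The cause is unknown and the evidence thin, but you might be building a motif from five to ten sequences when twice that many were available.

Don't let the scaling stand in for subsampling. Draw five random tenths before removing duplicates, and call each against the knockout at q = 0.05, with the full library for comparison only. Then check for missed sites using `-p 0.001 --scale-to large --nomodel --extsize L`, L being the cross-correlation fragment length. Run irreproducible discovery rate analysis on all pairs, and take your windows from peaks that consistently pass 0.01, provided they agree with the default subset calls.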